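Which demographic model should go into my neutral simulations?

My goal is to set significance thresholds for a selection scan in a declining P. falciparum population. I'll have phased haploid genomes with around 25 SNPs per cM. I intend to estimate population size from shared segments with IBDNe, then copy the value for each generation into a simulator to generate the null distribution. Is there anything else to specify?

Decide which features of the curve to believe before copying it. IBDNe often puts a false dip about 20 generations back in this parasite. Copying that adds drift that never occurred, which could shift your thresholds.

In simulated shrinking populations, part of the dip comes from segments with ancestors under 1.5 generations ago. Taking them out greatly reduces it, whereas a 4 cM minimum preserves them because they're long.

Not every lab gets the same result, so check yours. Generate a smooth decline with your sample design, recombination rate and SNPs, recording genealogies. Call segments with hmmIBD at 2 cM. Discard true segments below that age and same-pair calls overlapping them, then compare IBDNe fits for true and called sets before and after.

A reduced dip makes relatives a candidate explanation for your real curve, though actual decline and population structure remain possible. You can't repeat the removal on real segments, whose ages are unknown.

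Build your null from the broad trend, and include a bottleneck only if separate evidence establishes one.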